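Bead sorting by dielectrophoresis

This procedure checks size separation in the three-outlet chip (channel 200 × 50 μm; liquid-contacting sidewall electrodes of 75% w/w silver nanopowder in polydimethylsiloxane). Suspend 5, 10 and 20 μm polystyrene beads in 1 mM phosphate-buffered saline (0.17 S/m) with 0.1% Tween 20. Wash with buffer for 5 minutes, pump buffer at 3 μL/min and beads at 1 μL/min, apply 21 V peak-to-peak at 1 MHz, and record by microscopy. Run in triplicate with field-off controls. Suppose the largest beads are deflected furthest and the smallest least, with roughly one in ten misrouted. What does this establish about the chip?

The result establishes that the chip sorts 5, 10 and 20 μm polystyrene beads by size with roughly 90% correct routing under these conditions. Provided the separation disappears in the field-off controls, it can be attributed to the applied field.

The order of deflection is the one expected for dielectrophoresis. At 1 MHz in this buffer, polystyrene is less polarisable than the liquid, so all three sizes are repelled from regions of strong field. The force scales with radius cubed and viscous drag with radius, making sideways speed proportional to radius squared. In the same field gradient, the three sizes therefore move at relative speeds of about 1:4:16. Some misrouting is expected from differences in starting position and occasional doublets.

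Silver in contact with saline might suggest electrolysis, but that requires a substantial voltage across the electrode interface. At 1 MHz, the polarity reverses every 0.5 μs, whereas charging the interfacial double layer in a channel of this size takes very roughly 100 μs. Nearly all the voltage consequently falls across the bulk materials, and electrolysis should not disturb these runs.

Record the fraction of each bead size reaching each outlet, and the composition of each outlet, as the mean and spread of the three runs. These figures describe the chip's performance at a total flow of 4 μL/min and 21 V peak-to-peak, and provide the baseline for other particles or settings.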